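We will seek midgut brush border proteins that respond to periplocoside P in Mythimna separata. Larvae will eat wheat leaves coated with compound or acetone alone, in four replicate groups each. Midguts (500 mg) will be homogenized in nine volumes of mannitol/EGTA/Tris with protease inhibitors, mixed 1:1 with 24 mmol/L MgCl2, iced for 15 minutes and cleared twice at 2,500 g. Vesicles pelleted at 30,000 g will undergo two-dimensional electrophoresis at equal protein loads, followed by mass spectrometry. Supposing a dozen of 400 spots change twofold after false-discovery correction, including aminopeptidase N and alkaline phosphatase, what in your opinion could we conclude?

A spot's intensity reports one protein form's share of the material recovered, so a change can reflect abundance, modification or altered recovery.

One concern is that magnesium precipitation might give a poor brush border preparation. The final concentration is 12 mmol/L, well above the usual EGTA concentration and appropriate for aggregating other membranes while leaving microvillar vesicles suspended. Loss of enzyme activity would hardly matter on a denaturing gel, and contamination common to both groups would not create differences.

Treatment-dependent recovery deserves more attention, because aminopeptidase N and alkaline phosphatase are themselves brush border markers. If injury simply halved vesicle purity, both would fall without any specific response. However, many other brush border spots would fall with them while contaminants rose. A dozen changes among 400 argues against that, provided the remainder are truly near unchanged. Marker enrichment over each homogenate would confirm it.

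Finally, larvae may eat less of the coated leaves, and digestive enzymes respond to intake. Twofold effects are plausible by this route, which limits claims about mechanism, although the changes would still follow from treatment.

The reasonable conclusion is that dietary periplocoside P alters a small set of protein forms in the brush border fraction, including aminopeptidase N and alkaline phosphatase. These are valid candidate responders, but the result shows neither binding nor inhibition. Immunoblots of homogenates and vesicles, a pair-fed control and direct enzyme assays would distinguish changed abundance, shedding, reduced feeding and direct action.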